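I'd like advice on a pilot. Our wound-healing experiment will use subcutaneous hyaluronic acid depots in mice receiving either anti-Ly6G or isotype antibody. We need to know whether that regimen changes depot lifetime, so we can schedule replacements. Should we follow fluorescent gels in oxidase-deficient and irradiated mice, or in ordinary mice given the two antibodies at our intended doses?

Depletion seldom catches every cell, and those remaining can keep a process running at nearly full speed. That may well happen in your depots, where a handful of neutrophils probably provides ample oxidant. Anyone taking unchanged degradation to mean that neutrophils are dispensable would be misled, and would need functional tests.

The error only arises, however, when you turn a result about a treatment into a claim about a lineage. You're asking about the treatment. Any cells that survive it in the pilot will also survive it in the real experiment, so their activity belongs in your measurement.

Use the two antibodies at your intended doses. Normalise fluorescence to an early baseline, find each group's half-life, and schedule replacements from those curves.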